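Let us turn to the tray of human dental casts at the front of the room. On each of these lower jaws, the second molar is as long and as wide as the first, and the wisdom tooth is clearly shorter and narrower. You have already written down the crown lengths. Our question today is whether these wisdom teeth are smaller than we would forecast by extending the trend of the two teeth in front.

When would lengths alone leave us unsure? They would if the widths told a different story, with a second molar that shortens but broadens, say. Area might then reverse our verdict, and we would work through both and report each.

Look at our casts, though. Neither dimension changes from first molar to second, so the forecast is another tooth of that size. Both dimensions then shrink, and area must shrink with them. So use your lengths. Average (M3 − 2M2 + M1)/M1 across the casts, attach a 95% interval, and conclude that these wisdom teeth are smaller than forecast.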